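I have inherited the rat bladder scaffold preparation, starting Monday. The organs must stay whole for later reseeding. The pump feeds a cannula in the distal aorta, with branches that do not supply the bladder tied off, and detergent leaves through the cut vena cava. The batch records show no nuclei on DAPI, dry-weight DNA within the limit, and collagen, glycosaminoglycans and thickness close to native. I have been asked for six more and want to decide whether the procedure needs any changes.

I will secure the arterial cannula and confirm venous outflow, just as the existing procedure says, since detergent has to reach the wall through its vessels.

The requirement for whole organs did make me pause. When detergent enters through the ureters and has only the urethra for an exit, the bladder fills, holds on to DNA and loses matrix from a thinning wall. On that kind of rig I would take off the apex.

But my inlet is in the aorta. I am not pumping into the bladder cavity, so that reasoning does not apply. Cutting the apex would sever vessels I need and spoil the closed organ. The records give me no reason to change anything either.

I will therefore leave the bladders intact, purge air from the line, check for leaks, and use the established flow, detergents and rinses. Afterward come the routine DAPI sections, dry-weight DNA, and matrix and thickness comparisons with native tissue, followed by an extract cytotoxicity test before reseeding. Monday's run can go ahead as written.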